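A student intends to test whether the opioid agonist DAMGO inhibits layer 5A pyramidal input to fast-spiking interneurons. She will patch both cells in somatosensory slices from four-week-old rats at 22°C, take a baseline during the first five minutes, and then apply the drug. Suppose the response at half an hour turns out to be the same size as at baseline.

**Would that show DAMGO is inactive?**

No. Untreated, this rat connection almost doubles within 20–30 minutes, so an unchanged response could conceal inhibition of about half.

**What should drug-free pairs reveal?**

They should show growing responses and a falling second-to-first response ratio, because the recorded pyramidal cell increases its transmitter output. Layer 2/3 pairs generally remain constant.

**How should she reschedule?**

She should document initial properties within ten minutes of presynaptic break-in, stimulate until minute 30, and obtain 50–100 steady sweeps. Then she should apply DAMGO, comparing against controls recorded and stimulated equally long.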